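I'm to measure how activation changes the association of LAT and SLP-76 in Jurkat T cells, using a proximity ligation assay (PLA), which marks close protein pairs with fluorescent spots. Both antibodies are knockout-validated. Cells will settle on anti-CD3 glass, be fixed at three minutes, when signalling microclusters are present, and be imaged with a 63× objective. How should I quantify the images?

Antibody specificity is the obvious worry, but the knockout validation covers that.

What bothers me is that the things I want to measure will be packed together. Whenever a method can't tell units apart, it reports several as one. Short-read sequencing does this to a DNA clone carrying two identical vector copies: the assembly collapses them, and the clone seems to have only one.

My units are protein pairs, and several in a microcluster might yield one large spot. A count would then understate the response, and I could conclude that activation does nothing.

For LAT that is only a suspicion. With the clustering proteins STIM1 and Orai1, PLA spots can enlarge without multiplying, although other labs see counts rise, and merging is an untested explanation.

So I'll pilot activated and resting cells with identical amplification times, recording spot count, mean area and integrated intensity per cell. I'll set one threshold from single-antibody controls and leave off watershed splitting, circularity filters and tight size caps. Whichever measure separates activated from resting cells most reproducibly becomes my primary readout before the real experiment starts.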